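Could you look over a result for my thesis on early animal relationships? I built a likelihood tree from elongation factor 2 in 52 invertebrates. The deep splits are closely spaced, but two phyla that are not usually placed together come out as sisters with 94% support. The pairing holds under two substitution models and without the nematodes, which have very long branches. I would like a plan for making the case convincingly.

Your checks leave one explanation open. The two phyla may have changed least, and so remain together through ancestral similarity while their faster relatives are drawn toward each other. Excluding nematodes leaves moderate rate differences in place, and adding sites could reinforce the error.

Begin with a chi-square comparison of each sequence's amino acid composition with the average. A pass speaks only to composition.

Then build two divergence rankings that do not depend on your topology. For the first, find columns where all but one or two sequences agree, and tally each animal's unique substitutions, accepting two in a column only when clearly independent. For the second, make 100 random sequences matching the alignment's length and average residue frequencies. Analyze them one at a time with the real data by parsimony, using 20 random addition orders. Note which tip or stem each joins, as divergent branches tend to collect them.

Spend most of your effort peeling away the fast layers. Delete anything collecting 5% or more and rerun, expecting about four rounds. With few taxa left, chance alone approaches that cutoff, so go by rank.

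Next, repeat both rankings with each surviving lineage's slowest species, since close relatives conceal one another's changes. Tally only single unique substitutions, retaining a few outsiders to define conserved columns. Refit likelihood branch lengths and compare tips with internodes. Also mark known functional differences on the tree.

Now ask whether rank or function alone would have predicted your pairing, and do the same for the accepted groups. Two persistently slowest phyla, particularly with the third slowest beside them, suggest exclusion. Two locally fastest phyla suggest attraction. Describe a predictable pairing as indistinguishable from artifact. One that cuts across these patterns and withstands model and sampling changes can stand provisionally.

The cutoff is a rule of thumb, and the procedure has little validation and cannot disprove a relationship. Seek agreement from other genes, indels or introns.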